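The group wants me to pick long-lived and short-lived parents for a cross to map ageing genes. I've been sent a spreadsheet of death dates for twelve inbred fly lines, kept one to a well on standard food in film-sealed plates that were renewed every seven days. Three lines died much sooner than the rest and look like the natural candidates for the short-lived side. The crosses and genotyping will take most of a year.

I can't choose parents from this ranking yet. Over a week, sealed wells gather condensation that seems to kill susceptible strains, so I might spend the year mapping tolerance of wet housing.

First I'll repeat the full assay for all lines in 96-well plates replaced every 2–3 days, alongside weekly plates and vials. Larger wells are no shortcut and may be worse for ageing flies. Since the droplet explanation remains unproven, I'll look for wet corpses too. Any line whose disadvantage fades with frequent replacement comes off my shortlist.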